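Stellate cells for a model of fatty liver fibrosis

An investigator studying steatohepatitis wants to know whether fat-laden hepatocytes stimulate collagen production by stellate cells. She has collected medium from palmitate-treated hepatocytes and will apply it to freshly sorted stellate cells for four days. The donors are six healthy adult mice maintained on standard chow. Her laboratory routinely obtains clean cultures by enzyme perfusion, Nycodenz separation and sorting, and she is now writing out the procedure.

Isolate the cells by the established protocol, using sterile solutions and ordinary aseptic technique. The condition of the donor liver determines the procedure, and these donors are healthy and chow-fed. Their cells meet the fatty stimulus only after plating.

A different procedure is needed when mice have spent about 9–15 weeks on a choline-deficient, amino acid-defined, high-fat diet. Such livers can bring bacteria, probably from the gut, into the preparation, so every buffer from digestion onward requires antibiotics. They also need stronger digestion and yield fragile, droplet-rich, green-autofluorescent cells that appear to be stellate cells. Nothing added later to a culture dish can create those difficulties during isolation.

The investigator should therefore perfuse with EGTA, digest at her normal enzyme concentrations and run the gradient. She can collect quiescent stellate cells by their blue fluorescence under 405 nm excitation, count them manually and plate equal numbers. Cells from each donor should receive medium from both palmitate-treated and vehicle-treated hepatocytes, with routine inspection until collagen is measured on day four.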